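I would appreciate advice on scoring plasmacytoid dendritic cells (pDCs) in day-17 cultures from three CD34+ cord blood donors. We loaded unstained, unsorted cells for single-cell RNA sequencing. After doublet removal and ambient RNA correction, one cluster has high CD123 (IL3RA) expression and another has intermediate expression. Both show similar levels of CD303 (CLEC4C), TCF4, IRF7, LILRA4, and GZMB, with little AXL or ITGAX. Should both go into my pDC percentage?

Yes, include both. A CD123-intermediate population is suspect when its CD303 positivity comes from antibody staining. In these cultures, such cells can pick up the reagent nonspecifically, probably through CD64, and it can take human IgG plus a commercial Fc blocker to stop them. Your cells were never stained. You measured the CLEC4C transcript itself, so antibody binding cannot explain the result, and a blocking experiment would add nothing.

Proceed with ordinary cluster annotation. Both clusters express a coherent set of pDC genes, which is stronger evidence than the level of IL3RA alone. Check that each appears across donors and has reasonable library sizes and mitochondrial read fractions. Assign identity by cluster, since individual cells often have zero counts for a gene they express.

For each donor, add the cells in the two clusters, divide by all cells passing quality control, and multiply by 100. Report these values as transcriptionally defined pDCs among recovered cells, and show each cluster's share so readers can see the variation in IL3RA.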